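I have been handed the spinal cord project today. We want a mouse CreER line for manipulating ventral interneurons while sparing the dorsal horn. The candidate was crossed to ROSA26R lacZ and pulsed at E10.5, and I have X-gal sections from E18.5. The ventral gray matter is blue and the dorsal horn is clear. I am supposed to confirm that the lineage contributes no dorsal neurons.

I can't confirm that from unstained tissue. I'll check Cre efficiency and try earlier pulses first, since ROSA26R generally labels neurons well with suitable drivers. It does seem to miss some in Fgf8-CreER and Fgf17-CreER forebrain lineages, but that evidence is qualitative, unexplained and inconsistent with some labs' experience. Spinal cord needs its own test. I'll breed the driver separately to Tau-lox-STOP-lox-mGFP-IRES-nLacZ, which shows neurons but no progenitors, and match dose, timing, age and segment. Dorsal label there alone would suggest a false negative. Until then, I'll write "none detected under these conditions."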